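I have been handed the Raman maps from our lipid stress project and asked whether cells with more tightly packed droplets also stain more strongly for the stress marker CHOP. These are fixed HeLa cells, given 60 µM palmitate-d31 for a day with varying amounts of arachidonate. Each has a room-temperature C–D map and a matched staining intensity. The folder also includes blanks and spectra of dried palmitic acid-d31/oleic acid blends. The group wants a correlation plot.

My plot depends on a packing scale that reaches the most ordered droplets. Those can have a narrow, downshifted band that the fatty acid blends fail to match, probably through incomplete mixing. Keeping only the liquid blends would still leave me misfitting the cells I care about most.

I therefore need deuterated dipalmitoylphosphatidylcholine (DPPC-d62) diluted with dioleoylphosphatidylcholine (DOPC). Palmitate-loaded droplets should sit near undiluted DPPC-d62. I will dry chloroform mixtures on calcium fluoride at x = DOPC/DPPC-d62 = 0–8, every 0.5, and read ten positions each at room temperature. The positions must agree, and the series must match droplets with and without arachidonate.

After cropping to 2000–2300 cm⁻¹, removing slopes and normalizing, I will build y(x) by piecewise cubic Hermite regression, with knots at 0, 2, 4, 6 and 8. Each sufficiently bright pixel gets a least-squares fit to nonnegative multiples of y(x) and the blank, plus a straight baseline.

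Then I can plot CHOP against each cell's median droplet x, where lower means more ordered. I will check residuals, mark droplets peaking below DPPC-d62 as out of range, and read little into differences at high x.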